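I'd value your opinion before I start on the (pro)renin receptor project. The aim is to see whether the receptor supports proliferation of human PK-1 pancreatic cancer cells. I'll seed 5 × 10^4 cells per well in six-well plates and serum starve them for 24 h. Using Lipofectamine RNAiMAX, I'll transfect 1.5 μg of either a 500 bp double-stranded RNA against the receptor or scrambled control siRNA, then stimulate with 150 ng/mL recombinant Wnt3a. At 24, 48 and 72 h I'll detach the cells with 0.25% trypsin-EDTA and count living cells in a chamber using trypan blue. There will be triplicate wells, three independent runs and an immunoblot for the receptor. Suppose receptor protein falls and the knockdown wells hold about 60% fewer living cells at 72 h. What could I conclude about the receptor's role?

My first question is whether transfection alone could cost you that many cells. Both arms get RNAiMAX and the same mass of RNA, so ordinary lipid toxicity should be broadly shared. But the RNAs differ in an important way: the control is an siRNA of about 21 bp, while the targeting duplex is 500 bp.

In human cells, double-stranded RNA that long looks like a viral infection. It activates PKR, the OAS–RNase L pathway and sensors such as MDA5 and TLR3, which can shut down translation, induce interferon and trigger apoptosis regardless of sequence. Short siRNAs largely escape this. Some cancer lines respond weakly, but you can't assume that PK-1 does, and 1.5 μg per well is a substantial dose. The response could easily produce a 60% deficit by 72 h, and it would fall on the knockdown arm alone.

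Would the blot rescue the interpretation? It wouldn't, because receptor protein could fall through general translational arrest, and even true silencing wouldn't show why cells were lost. Repeating the runs would reproduce the same confound.

I'd switch to two or three independent 21-nucleotide siRNAs at roughly 10 nM, with a matched scrambled control, and ideally rescue growth with an siRNA-resistant receptor. As designed, you could conclude that the long RNA reduces live cell numbers, but not that the receptor supports proliferation.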